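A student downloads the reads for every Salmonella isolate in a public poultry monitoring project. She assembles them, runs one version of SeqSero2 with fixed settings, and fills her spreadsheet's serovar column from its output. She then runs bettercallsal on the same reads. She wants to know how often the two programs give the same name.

A serovar call is the product of a genome, a program version, settings and an input type. A call copied from a database comes from someone else's run and may not reproduce locally. Comparing a second tool with it therefore mixes differences between tools with differences between runs.

Here, the student generated both columns herself from the same reads, so no stored call enters the comparison. She can calculate agreement directly as matching calls divided by isolates compared, and report it as concordance, along with her versions and settings.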